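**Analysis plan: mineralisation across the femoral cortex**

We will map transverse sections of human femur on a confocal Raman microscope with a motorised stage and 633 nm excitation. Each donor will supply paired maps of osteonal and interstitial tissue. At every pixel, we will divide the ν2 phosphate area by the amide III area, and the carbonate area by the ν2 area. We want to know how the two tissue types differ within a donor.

Routine map processing draws a baseline under the whole ν2 band and integrates everything above it. In human femur, that captures an organic-matrix shoulder near 393 cm⁻¹, making mineral-to-matrix too high and carbonate-to-phosphate too low. Moving the baseline's starting point onto the shoulder can cut away true phosphate instead. Our priority is to keep this feature out of both the area and the baseline.

1. We will subtract the background with no anchor between 380 and 410 cm⁻¹, and inspect any anchors that the software selects.
2. We will average high-resolution spectra for each tissue type in each donor.
3. We will fit these averages over 375–500 cm⁻¹, using four Gaussians for phosphate and a fifth near 392 cm⁻¹ for the matrix.
4. The ν2 area in both ratios will be the sum of the four phosphate components alone.
5. Thoroughly deproteinised bone will go through identical processing. Unless its fifth area is close to zero, we will revise the baseline or fit.
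6. Because the model describes averaged, well-resolved spectra, we will confirm that it gives stable areas at single-pixel noise levels before making maps.
7. Before reusing any ratios that included the shoulder, we will take the most and least mineralised samples and calculate each ratio from a single fit, with and without the fifth component. Narrowing the window would confuse this check by also discarding phosphate. A shift beyond repeat scatter will trigger reprocessing of them all.

Further organic signal lies directly under the band, and the fit may assign it to phosphate. In bovine cortical bone it supplies roughly 15% of the 410–460 cm⁻¹ area, a figure we will not use as a correction.

Integrating only that window is the simpler recommended route, although the two have not been tested against each other. If pixel fits prove unstable, we will use 410–460 cm⁻¹ for every map, under the same anchor rule.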